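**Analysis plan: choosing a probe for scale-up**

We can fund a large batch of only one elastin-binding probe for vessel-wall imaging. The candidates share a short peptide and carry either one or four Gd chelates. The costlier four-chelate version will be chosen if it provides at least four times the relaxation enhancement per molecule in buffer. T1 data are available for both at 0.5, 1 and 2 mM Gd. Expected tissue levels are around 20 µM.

All existing samples are far more concentrated than the tissue will be. Peptide self-association can roughly double r1 at such levels, so a fitted slope could flatter the monomer and reverse our choice. Evidence for this is limited, so we will test both candidates from 0.02 to 2 mM Gd with replicated blanks, calculating r1 = (1/T1 − 1/T1 of buffer)/c at each level. Single slopes will be accepted only where these values are constant. Otherwise, the fourfold criterion will be applied to values near 20 µM probe, multiplied by Gd per molecule.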